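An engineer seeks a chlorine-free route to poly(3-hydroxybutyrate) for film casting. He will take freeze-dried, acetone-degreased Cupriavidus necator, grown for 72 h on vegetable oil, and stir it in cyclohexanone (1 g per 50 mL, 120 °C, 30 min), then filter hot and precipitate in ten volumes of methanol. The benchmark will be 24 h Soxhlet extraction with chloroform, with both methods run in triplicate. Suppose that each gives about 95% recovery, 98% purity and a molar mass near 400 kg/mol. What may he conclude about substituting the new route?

Consider what a polymer chain goes through. It starts in a dry, degreased granule, dissolves, and spends half an hour at 120 °C. Heat could cut it, but rapid thermal scission needs temperatures nearer 170–180 °C, and freeze-drying has removed most of the water that could hydrolyse it. Even one cut per chain would halve the number-average molar mass, so your match with chloroform at 400 kg/mol argues against meaningful extra damage.

The chain is next vulnerable during transfer, because cooling cyclohexanone lets it crystallise into a gel that could stay on the filter with the debris. Hot filtration addresses this, and 95% recovery shows that little is lost. It then precipitates in methanol, which carries away most of the solvent and remaining oil, consistent with the matching purity.

He can therefore conclude that cyclohexanone is a sound chlorine-free substitute for extracting this biomass at this scale, giving comparable recovery, purity and molar mass with 30 minutes of extraction instead of 24 hours. The polymer should be suitable for film casting once thoroughly dried. He should keep the filter and lines hot on scale-up, and any casting from cyclohexanone will also need a hot solution.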